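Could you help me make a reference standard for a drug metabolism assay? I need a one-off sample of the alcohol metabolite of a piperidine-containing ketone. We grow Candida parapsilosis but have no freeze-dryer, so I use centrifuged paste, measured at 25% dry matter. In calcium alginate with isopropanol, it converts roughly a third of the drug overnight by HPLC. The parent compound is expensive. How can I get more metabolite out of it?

Gel your next beads with zinc chloride, keeping some calcium beads as a control. Calcium's reputation for gentleness makes it the default, yet zinc can reduce a reluctant ketone considerably further with this yeast, even when the substrate carries an amine. Its poorer durability over repeated cycles is irrelevant to one preparation.

1. Weigh out 16 g paste, which is 4 g divided by your dry fraction of 0.25. It already holds 12 mL water, so add only 8 mL.
2. Stir this for an hour into a cooled solution of 0.8 g sodium alginate, made in 40 mL water at 50 °C.
3. Drop portions into chilled 2% w/v baths of each chloride. Harden the 1.5–2 mm beads for 12 hours, then wash three times in pH 7.5 Tris at 50 mM.
4. Shake at 30 °C in pH 7.0 Tris at 25 mM, using 0.3 g beads per mL, 10 mM drug and 4% v/v isopropanol.

The paste substitution is untested and your strain may differ, so start small. Compare conversion after 2, 4, 8 and 24 hours, and verify that you are making the required enantiomer.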